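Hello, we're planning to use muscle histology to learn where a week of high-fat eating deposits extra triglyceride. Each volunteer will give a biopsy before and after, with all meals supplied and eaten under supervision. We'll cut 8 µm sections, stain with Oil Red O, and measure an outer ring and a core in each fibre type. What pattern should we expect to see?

Most people would ask about dietary compliance, but supervised meals take care of that. What catches my eye is that you'll locate a change by comparing two zones through a single probe. If a probe reports unequally from different zones, its map blends where things happened with where it responds best, and subtracting a baseline won't recover what it never detected.

For you, the core is the zone at risk. Droplets are probably lost in this dye's background, and membrane lipids may brighten the ring. I would suspect that any gain will look more peripheral than it is, tempting you to say that dietary fat settles beneath the membrane. That is an extrapolation from thin evidence on resting and exercised muscle, and I can't predict the true distribution.

Oil Red O can pull the apparent location of triglyceride, and of changes in it, towards the fibre edge. Base your regional result on BODIPY 493/503 instead. Stain fixed sections for 20 minutes in darkness, with each person's two biopsies sharing a slide, and image within about a day. Calculate percentage stained area in ring and core at uniform thresholds, then test whether they change differently.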